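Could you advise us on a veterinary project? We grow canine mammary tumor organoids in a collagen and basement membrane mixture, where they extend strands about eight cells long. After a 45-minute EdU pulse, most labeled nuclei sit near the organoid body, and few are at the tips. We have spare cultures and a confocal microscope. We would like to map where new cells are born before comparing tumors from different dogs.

An EdU image records where cells copy DNA, several hours before they divide. During that interval, strand cells can exchange places, with G2 cells tending to advance. Poorly labeled tips can therefore be the most frequent birthplaces.

Stain your spare cultures for EdU, cyclin B1, phospho-histone H3 (pH3), and Ki-67. Call a cell G2 if it has cytoplasmic cyclin B1 without pH3. At each rank from the tip, divide the G2 fraction by the EdU fraction, and the pH3 fraction by the Ki-67 fraction. Stationary cells with uniform phase lengths give flat ratios, whereas a tipward rise suggests drift. Two-color FUCCI cannot substitute because it merges S and G2.

Next, fix immediately after EdU pulses of 15 to 120 minutes. With drift, the older, unlabeled G2 cells should sit ahead of the labeled ones.

Build your birth map from raw pH3 fractions. Findings differ among laboratories, and dog tumors may behave differently, so verify it by filming strands and counting divisions per cell-hour at each rank.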